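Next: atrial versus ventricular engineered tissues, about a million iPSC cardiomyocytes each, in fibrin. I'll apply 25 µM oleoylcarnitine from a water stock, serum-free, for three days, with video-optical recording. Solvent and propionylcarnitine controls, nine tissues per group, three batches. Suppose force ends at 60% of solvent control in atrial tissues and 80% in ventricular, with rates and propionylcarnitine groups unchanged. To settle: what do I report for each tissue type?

First, does the lipid reach the cells inside the fibrin? The gel is mostly water, with pores far larger than the molecule. Diffusion over a few hundred micrometres takes roughly minutes, perhaps hours with binding to cells and matrix, against three days of exposure. There is no serum albumin to sequester it, and both tissue types share the same matrix and cell number. Poor delivery would also shrink an effect, so it cannot account for the force loss. The bath concentration is a fair way to state the dose.

Unchanged rates exclude a force-frequency effect. Unchanged propionylcarnitine groups show that a short-chain acylcarnitine does not do the same thing. I'll normalise to solvent controls within each type and batch, give confidence intervals, and test the treatment-by-tissue-type interaction with batch in the model.

I'll report that three days of 25 µM oleoylcarnitine reduced force by 40% in atrial tissues and 20% in ventricular tissues relative to their solvent controls, without changing beating rate. The observed atrial loss was twice as large.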